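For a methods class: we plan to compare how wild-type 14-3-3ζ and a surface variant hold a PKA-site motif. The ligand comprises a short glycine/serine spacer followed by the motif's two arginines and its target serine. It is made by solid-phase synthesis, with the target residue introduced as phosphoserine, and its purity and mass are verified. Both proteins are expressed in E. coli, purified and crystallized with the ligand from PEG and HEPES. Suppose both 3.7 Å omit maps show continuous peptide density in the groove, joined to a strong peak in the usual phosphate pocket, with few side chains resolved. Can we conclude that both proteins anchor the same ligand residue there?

At 3.7 Å, with few side chains visible, you cannot read the peptide's register from the density alone. The question is whether the chemistry leaves more than one plausible occupant of the pocket.

The obvious alternative is a spacer serine, since a shifted glycine/serine stretch could look much the same at this resolution. To give a comparable peak, however, it would need a phosphate. Your synthesis places phosphoserine at one defined position, and the verified mass and purity exclude appreciable extra phosphorylation. The peptide never passes through a cell or a kinase reaction, and purified 14-3-3 from E. coli in PEG and HEPES offers no realistic way to add or move a phosphate. The arginines are poor candidates for a pocket that is itself strongly basic.

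You might also consider a free anion sitting beside an unanchored peptide. Your crystallization mixture has no stated sulfate or phosphate, although HEPES does carry a sulfonate, and low resolution can merge neighboring features. But that explanation requires buffer to displace the peptide's own phosphate while the peptide remains ordered in the groove and appears joined to it, in both crystals. That is much less plausible than ordinary phosphopeptide binding. A free terminal carboxylate, if present, would be a weaker scatterer and, in the sequence you describe, belongs to the target serine anyway.

Finally, model bias could reproduce an expected pose, but your maps omit the ligand, and a phosphate is among the features most likely to remain visible at this resolution. The surface substitution could alter affinity or flanking contacts, but it cannot give the ligand a second phosphorylated residue.

So yes, you can conclude that both proteins anchor the target phosphoserine in the usual pocket. The risk of a different register is negligible because the synthesis identifies the residue and the maps locate it.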